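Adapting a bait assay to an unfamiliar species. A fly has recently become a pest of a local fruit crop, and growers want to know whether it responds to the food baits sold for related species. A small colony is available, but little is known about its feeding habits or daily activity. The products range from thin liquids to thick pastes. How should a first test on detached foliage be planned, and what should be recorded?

Start with a simple no-choice test of whether the flies find and eat each bait, after a short pilot to learn when they feed.

1. Film a few groups with sugar and yeast for two days, including dawn and dusk, and test at their feeding peak.
2. Try about 4, 12 and 20 hours with water only, and choose the shortest fast that gives reliable feeding. For protein baits, withhold protein for several days beforehand.
3. Stand an unsprayed crop leaf in a sealed water vial in each small cage, at colony conditions. Apply baits at label dilution in equal dabs of about 20 mg, weighed so that liquids and pastes are comparable. A needleless syringe handles pastes.
4. Include water, plain agar (try 1 to 2%) and 20% sucrose controls. Flies may linger at a moist dab with no food value, so water alone can flatter a bait. Comparing agar with water shows whether your species does this. Poor feeding on sucrose suggests the conditions need adjusting.
5. Watch single flies for 30 minutes, aiming for 15 to 20 per bait, with every treatment run daily in random order. Prioritise females if numbers are short.
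6. Record time to first contact, visits, time with mouthparts on the bait, sticking and next-day survival. Note sex, age, mating status, time, temperature, humidity, drying of the dabs and any insecticide in the product.

Add food dye to confirm swallowing, since contact alone can mislead. Retest the best baits as day-old deposits on caged plants, each paired with a fresh agar blank, before advising growers, because small cages say little about attraction from a distance.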